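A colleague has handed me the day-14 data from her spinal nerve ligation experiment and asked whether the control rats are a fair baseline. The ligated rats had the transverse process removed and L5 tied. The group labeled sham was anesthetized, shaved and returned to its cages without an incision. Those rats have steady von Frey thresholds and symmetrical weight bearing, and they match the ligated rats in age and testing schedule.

I would hesitate if these shams had undergone nerve exposure and bone removal. That can leave the paw hyperalgesic at two weeks despite normal thresholds, although reports conflict and a lab should check by comparing graded responses to strong forces with those of naive rats. But her controls were never cut, so they have no surgical injury to recover from. Their stable thresholds and stance are enough. I will use them as the baseline, describe them as anesthesia-only controls, and note that the comparison reflects the whole operation, including ligation.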